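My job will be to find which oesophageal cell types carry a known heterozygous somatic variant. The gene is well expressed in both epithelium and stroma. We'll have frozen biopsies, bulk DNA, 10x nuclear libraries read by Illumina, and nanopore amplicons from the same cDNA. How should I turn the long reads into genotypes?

Too few transcripts would be the usual fear, but this gene is well expressed throughout.

What bothers me is searching so many normal objects for a few unusual ones. A tiny false-call rate, multiplied by that majority, can furnish a whole imaginary population. In hybrid yeast, short runs of markers can wrongly suggest that one parent's sequence has vanished, probably because so many markers are available to be mistyped.

Here a spurious mutant molecule with a fibroblast's barcode could make an epithelial clone appear to span lineages. Barcode matching plus consensus can overcall in brain lesions, perhaps through chimeras and tag errors. For oesophagus I can only suspect it, and a mutant fraction far above twice the bulk allele fraction would be my warning.

I'll make two call sets. The permissive one needs only a barcode match, while the strict one also needs that barcode's molecular identifier (UMI) in the Illumina reads for this gene. Strict calls will name the carrier types, and permissive calls will serve only for expression within them. Surprising strict calls get a DNA check before I delete them, just as the contested microglia should in cortical dysplasia.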